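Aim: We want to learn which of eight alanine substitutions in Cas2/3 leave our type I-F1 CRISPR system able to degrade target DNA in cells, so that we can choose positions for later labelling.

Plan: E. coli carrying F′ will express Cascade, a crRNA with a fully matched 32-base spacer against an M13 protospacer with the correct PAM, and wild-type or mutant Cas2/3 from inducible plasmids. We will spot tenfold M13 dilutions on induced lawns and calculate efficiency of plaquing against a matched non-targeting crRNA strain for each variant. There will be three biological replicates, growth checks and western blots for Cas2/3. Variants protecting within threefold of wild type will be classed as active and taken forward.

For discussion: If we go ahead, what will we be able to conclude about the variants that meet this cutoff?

Our readout is the failure of M13 to form plaques, whereas the property we want is DNA degradation. The two go together when destroying the genome is the only way to stop a phage, but M13 may be easier to stop than that. It enters as a single strand, becomes a small double-stranded circle, and depends on continued transcription and rolling-circle replication of that circle. Its plaques are only zones of slowed growth, so reducing phage output can be enough to make them disappear.

Cascade can bind the double-stranded form without Cas2/3. With induced expression, a perfect spacer and the correct PAM, we should expect stable binding, which could obstruct transcription or replication. How much protection that gives will depend on the position and strand of the protospacer. We cannot tell from the plan, but there is a real risk that a completely inactive variant would protect within threefold of wild type.

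Our present controls would not reveal this. The non-targeting crRNA removes binding and degradation together. The westerns show that each protein is made, and the growth checks address toxicity, but neither shows that Cas2/3 contributes to protection. Good plaquing on the matched non-targeting strains would argue against loss of F′ or poor pilus production, leaving binding alone as the main alternative explanation.

As planned, we could conclude only that cells carrying a passing variant still show crRNA-dependent protection against M13. We could not class that variant as able to degrade DNA.

Before screening all eight, we should therefore test the targeting strain with an HD nuclease-dead Cas2/3 alongside wild type, under the same induction. If plaquing returns to near the non-targeting level, we can go ahead and be reasonably confident that passing variants retain nuclease-dependent interference. If substantial protection remains, we should choose our labelling positions by measuring loss of an established target DNA by qPCR shortly after induction, against that same dead control.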